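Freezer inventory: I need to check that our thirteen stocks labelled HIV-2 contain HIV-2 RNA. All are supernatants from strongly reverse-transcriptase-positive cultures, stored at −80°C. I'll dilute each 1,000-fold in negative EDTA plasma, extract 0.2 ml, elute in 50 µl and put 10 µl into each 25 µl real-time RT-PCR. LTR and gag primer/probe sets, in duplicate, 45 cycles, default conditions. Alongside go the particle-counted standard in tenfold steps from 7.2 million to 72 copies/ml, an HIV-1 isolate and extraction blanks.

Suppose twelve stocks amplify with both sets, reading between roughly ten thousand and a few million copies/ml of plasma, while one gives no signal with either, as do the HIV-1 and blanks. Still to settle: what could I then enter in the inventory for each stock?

Each reaction receives the equivalent of 40 µl of plasma, so 10,000 copies/ml means roughly 400 copies per well at full recovery. That is comfortably detectable and within the standard curve. Two targets agreeing, with clean blanks and a negative HIV-1, make the twelve identifications secure.

Could the thirteenth simply be too dilute? The lowest standard supplies about three copies per well, corresponding to 72,000 copies/ml of stock. A strongly RT-positive culture should be far above that. Inhibition is unlikely given the dilution and shared plasma, though a single failed extraction remains possible. RT activity isn't specific to HIV-2, so a different retrovirus or a divergent HIV-2 would both fit.

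For the twelve, enter "HIV-2 RNA confirmed, LTR and gag", with each reading multiplied by 1,000, giving roughly 10^7 to a few times 10^9 copies/ml of stock against the particle-counted standard. For the thirteenth, enter "HIV-2 RNA not detected at 1:1,000; identity unconfirmed", and set it aside for re-extraction, HIV-1 testing and sequencing if needed.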